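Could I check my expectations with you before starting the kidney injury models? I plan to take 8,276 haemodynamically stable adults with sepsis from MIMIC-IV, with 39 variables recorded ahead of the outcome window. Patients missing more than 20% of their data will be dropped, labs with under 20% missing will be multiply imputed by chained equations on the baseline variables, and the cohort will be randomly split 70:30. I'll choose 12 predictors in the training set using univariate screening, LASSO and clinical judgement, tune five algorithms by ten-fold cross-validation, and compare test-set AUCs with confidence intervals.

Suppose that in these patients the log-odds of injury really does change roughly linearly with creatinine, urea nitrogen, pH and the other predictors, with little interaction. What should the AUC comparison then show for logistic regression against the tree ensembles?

If the log-odds are roughly linear and additive, logistic regression already has the right form, and about 5,800 training patients are ample for 12 predictors of a common outcome. Tree ensembles must approximate those smooth trends with steps, adding variance with little extra structure to discover.

Imputation could blur real associations or introduce patterns that favour one algorithm. To reverse the ranking, though, it would have to create substantial nonlinear information about the outcome. You are filling in under a fifth of each lab from baseline variables alone, so the likely effect is slight attenuation shared by all the models. Imputing before splitting does let test patients' covariates inform the training data, but without the outcome that leakage should be negligible. Fitting the imputation in the training set would remove it.

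I would expect logistic regression to match or slightly exceed the tuned ensembles, with gaps of roughly 0.00–0.02 in AUC and boosting probably closest. With about 2,480 test patients, each 95% interval should be roughly ±0.02, depending on the event rate, so they will largely overlap. Compare the paired AUC differences, and treat a near tie as good reason to choose logistic regression.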